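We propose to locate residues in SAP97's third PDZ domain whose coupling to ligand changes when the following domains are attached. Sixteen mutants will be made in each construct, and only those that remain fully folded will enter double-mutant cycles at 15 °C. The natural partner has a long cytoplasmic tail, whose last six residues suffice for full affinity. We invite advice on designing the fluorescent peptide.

Misfolded mutants would be the usual objection, but your entry criterion disposes of it. My concern is that you must choose how much of a large partner to represent. Whatever is kept, omitted or attached helps define the complex, and coupling is measured for that complex alone.

The six-residue minimum is tempting, yet equal affinity doesn't guarantee equal couplings. Strong distal ones can vanish with a longer peptide, even after appearing at two ligand positions. You might then claim extensive rewiring of SAP97 where another ligand would show little. This behavior is unexplained, and its size and direction could differ in your protein.

I would write two end-labeled peptides into the main aim, one of six residues and one natively extended to about fifteen. Apply the same mutations with both constructs. Calculate each coupling as RT ln[(Kp × Kl)/(Kw × Kpl)], using dissociation constants for the protein mutant, ligand mutant, wild-type pair and double mutant, respectively, and state that negative means more than additive weakening. Compare the differences between constructs across both peptides, and reserve mechanistic proposals for those that hold up.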